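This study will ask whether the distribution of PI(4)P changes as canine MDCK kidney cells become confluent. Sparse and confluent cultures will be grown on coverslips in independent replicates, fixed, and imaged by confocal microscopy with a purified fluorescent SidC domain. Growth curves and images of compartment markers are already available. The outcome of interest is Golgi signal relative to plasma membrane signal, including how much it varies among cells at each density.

The conventional starting point would be digitonin-treated coverslips for the Golgi and saponin-treated coverslips for the plasma membrane. That design yields a ratio of population averages and cannot show how the ratio varies among cells. It also addresses a limitation of antibodies that our probe, SNAP-P4C, does not share. We will therefore label plasma membrane, Golgi and endosomes together.

**Preparation.** Cultures will receive 4% paraformaldehyde with 0.2% glutaraldehyde in 37°C PBS and remain at room temperature for 20 minutes. Two rinses and a 20-minute quench in PBS with 50 mM ammonium chloride will follow. Coverslips will be washed on ice in cold 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂ at pH 7.2. They will stay on ice for 45–60 minutes in the same solution containing 500 nM probe, 5% BSA and 0.5% saponin. After three cold washes, they will be post-fixed in 2% paraformaldehyde for 10 minutes each on ice and at room temperature, then quenched, rinsed and mounted.

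**Validation.** Support for this approach is mostly qualitative and HeLa-based, so we will verify it at both densities. Separate 30-minute exposures at 100 nM should mainly reduce plasma membrane signal (GSK-A1), Golgi signal (PI4KIIIβ-IN-10), or endosomal and some Golgi signal (PI-273). Cells expressing little GFP-P4C will be imaged before fixation and after staining to assess preservation.

**Calculation.** Markers will define masks for all three compartments, excluding nuclei. Each cell's index will be:

R = (mean Golgi intensity − background) / (mean plasma membrane intensity − background).

Provided R responds to the inhibitors, we will compare its median and spread between densities, treating independent cultures as replicates.

**Interpretation.** R will describe relative changes in unoccupied PI(4)P. It will not be reported as a ratio of lipid amounts, because the compartments may be detected with different efficiencies.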